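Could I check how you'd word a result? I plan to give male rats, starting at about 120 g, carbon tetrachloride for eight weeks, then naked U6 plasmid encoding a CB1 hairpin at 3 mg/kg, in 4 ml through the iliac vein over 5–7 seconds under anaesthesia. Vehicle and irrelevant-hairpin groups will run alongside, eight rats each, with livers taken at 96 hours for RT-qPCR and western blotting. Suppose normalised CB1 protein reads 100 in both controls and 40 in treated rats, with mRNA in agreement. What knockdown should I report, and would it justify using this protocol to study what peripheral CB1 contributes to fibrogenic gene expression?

I get a 60% reduction from 40 against 100. The matching controls argue against an effect of plasmid or hairpin expression in general, and the agreeing mRNA makes a CB1 antibody artefact unlikely.

I wonder first whether the plasmid could also silence CB1 in the brain, which would spoil a peripheral interpretation. It would have to survive plasma nucleases, cross the blood–brain barrier and enter enough neuronal nuclei to alter signalling to the liver within four days. A rapid venous bolus acts mainly by backing up from the vena cava into the liver, and naked DNA enters brain very poorly, so I don't consider that a realistic confound.

I am less sure that this volume will produce the supposed result. After eight weeks, the rats will weigh roughly 300 g or more, making 4 ml only a little over 1% of body weight, whereas conventional hydrodynamic delivery uses about 8–10%. Fibrosis also impedes access to liver cells. That could leave the actual knockdown well short of 60%, so I would check delivery in a few fibrotic rats before committing the cohort. However, weak delivery would shrink the effect, and would not create a hairpin-specific fall in both mRNA and protein. If those numbers come back, enough plasmid got in.

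Given that result, I would write, "CB1 shRNA reduced whole-liver CB1 protein by approximately 60% relative to both vehicle and irrelevant-hairpin controls at 96 hours, with a concordant reduction in mRNA." That would justify using the protocol to study how peripheral, specifically hepatic, CB1 contributes to fibrogenic gene expression in established injury. I would describe it as a partial liver knockdown, without assigning it to a particular cell type or extending it to other peripheral tissues.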